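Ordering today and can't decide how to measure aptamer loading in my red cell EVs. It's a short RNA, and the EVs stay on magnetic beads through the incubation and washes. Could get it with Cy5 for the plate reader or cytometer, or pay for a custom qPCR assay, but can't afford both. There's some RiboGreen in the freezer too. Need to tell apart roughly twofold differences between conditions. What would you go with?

I'd order Cy5 and read the beads on the cytometer. That should resolve twofold differences, and haemoglobin interferes little in the far red.

1. Put the dye on an end that isn't needed for folding, and titrate from about 10 to 500 nM to stay below saturation.
2. Keep EV and bead inputs fixed, and compare median fluorescence of single beads in triplicate.
3. Include EV beads without aptamer and aptamer with bare beads, since both RNA and Cy5 can stick and shrink a twofold difference. Try blocking with 25 µg/mL poly(A) for 5 minutes before adding aptamer. It may not suit your system, so check that bare-bead signal falls.
4. If loading means inside, add nuclease with and without Triton, then wash.

If you suspect quenching, lyse, remove the beads and use the plate reader. qPCR is better only for very low loading, and short, folded RNAs are awkward templates. RiboGreen also detects the EVs' own RNA and any poly(A), so save it for checking stocks.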